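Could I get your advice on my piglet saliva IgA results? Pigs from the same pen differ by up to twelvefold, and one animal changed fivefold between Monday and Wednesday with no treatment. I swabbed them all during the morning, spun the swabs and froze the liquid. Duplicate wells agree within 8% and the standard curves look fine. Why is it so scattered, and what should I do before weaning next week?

Most likely the scatter comes from the saliva samples themselves, since your duplicates and curves suggest the assay is working. Salivary IgA varies widely in piglets, but a fivefold change in two days points mainly to collection conditions.

My first suspect in unweaned piglets is milk. Sow's milk is far richer in IgA than saliva, so a trace from a recent feed can dominate the result, and piglets suckle roughly hourly. Next is flow rate, as vigorous chewing dilutes IgA and a dry mouth concentrates it, with handling stress and time of morning adding variation. Third is the swab, because cotton can retain IgA, particularly when barely wet. Blood from gums or clipped teeth can also raise individual readings.

Start by checking the stored samples for cloudiness or a pink tinge, measuring total protein and plotting IgA against recovered volume, if you have it. High values in cloudy samples suggest milk. If expressing IgA per milligram of protein removes much of the spread, dilution is likely, although milk raises protein too. Rerun a few extremes at two or three dilutions to confirm that they agree after correction.

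This week, sample six to eight piglets just after suckling and again after 30 to 45 minutes in a warm creep away from the sow, then repeat the next day. A large fall after separation implicates milk. Also pass small and large volumes of pooled saliva through your swabs and compare with the untreated pool to measure losses.

For the study, use that same separation period, a fixed time of day and one type of synthetic swab held in the cheek for 60 to 90 seconds. Weigh swabs before and after, chill them immediately and spin promptly. Collect two or three baseline days per piglet, and analyse log values with piglet and litter as random effects.

If milk contamination persists, treat preweaning values separately and base comparisons on postweaning samples. Otherwise, simply removing the milk could look like a stress-induced drop in IgA.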